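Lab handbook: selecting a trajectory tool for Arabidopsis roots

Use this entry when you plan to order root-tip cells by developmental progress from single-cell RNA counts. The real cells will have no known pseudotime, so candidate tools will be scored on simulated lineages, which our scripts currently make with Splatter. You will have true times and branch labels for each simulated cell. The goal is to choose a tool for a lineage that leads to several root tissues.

1. **Simulate with both Splatter and PROSSTT, and run every tool on both.** Match the bifurcation range and cells per branch. This step matters most, because pseudotime rankings change with the simulator. Splatter embeddings often put endpoints and branchpoints near earlier segments, and Monocle2's pseudotime suffers as these short-circuits increase while diffusion maps hold up. On sparse PROSSTT data, DDRTree tools take the pseudotime lead on more complex trees, except the largest. The overlap is known for largely default Splatter counts. For root-fitted settings or real roots, treat it as something to check.

2. **Keep more dimensions for more branches.** Start with N + 1 for N branches. This is workable but has not been shown to be best, and extra dimensions might add noise.

3. **Report pseudotime and branch accuracy at each bifurcation count.** Averages hide changes in rank. You may keep the main Splatter comparison to one to four bifurcations and show larger trees separately, but DDRTree tools assign branches worse even on those small trees than on PROSSTT.

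4. **Locate overlap before dropping trees or trusting one simulator.** Too little divergence is the likely cause, but noise or embedding remains possible, so dropping trees could conceal a tool's weakness. In several simple and complex trees, measure gaps between non-adjacent branches in the noise-free means and divide by branch length. Compare with matched trees built to diverge. Much smaller gaps point to the simulation, so regenerate those trees or report them separately.

5. **If the gaps are similar, keep the trees.** Count nearest-neighbour links between non-adjacent branches in normalized counts and each embedding. An excess points to noise or embedding, though it does not prove that overlap lowered accuracy.

6. **Make the choice.** Count crashes, timeouts and failures on well-separated branches that other tools resolve against the tool. Select one whose advantage holds on both simulators. Accept a win found only on short-circuited trees if the noise-free branches are well separated, and otherwise label it specific to those simulations.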